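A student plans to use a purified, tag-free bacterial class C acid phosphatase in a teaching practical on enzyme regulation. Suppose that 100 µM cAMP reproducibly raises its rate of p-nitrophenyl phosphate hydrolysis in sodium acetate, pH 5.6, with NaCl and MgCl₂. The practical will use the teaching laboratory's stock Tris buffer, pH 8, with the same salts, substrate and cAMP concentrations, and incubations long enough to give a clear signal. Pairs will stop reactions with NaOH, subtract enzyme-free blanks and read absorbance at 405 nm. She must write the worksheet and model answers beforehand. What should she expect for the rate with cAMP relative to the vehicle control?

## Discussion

The easy model answer is that everything slows at pH 8 while cAMP still stimulates. That assumes the activation is independent of pH and buffer, so I need to consider how it might arise. A tag artefact is excluded, the salts are unchanged, and NaOH equalizes nitrophenolate colour. Longer incubation restores signal, but it cannot preserve a regulatory effect.

Class C acid phosphatases are magnesium-dependent enzymes that work through a phosphoaspartate intermediate. Nitrophenol leaves first, and the phosphoenzyme is then hydrolysed. They also act on nucleoside monophosphates and have an aromatic pocket that holds the base. That makes the active site a more natural place for cAMP to bind than a dedicated regulatory site.

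How could binding there activate? If phosphoenzyme breakdown limits turnover at pH 5.6, a ligand occupying the vacated pocket could accelerate that step, perhaps by helping position water. The same ligand bound to free enzyme would compete with substrate. The net effect would then depend on which enzyme form predominates.

At pH 8, the aspartate that protonates the leaving group should be largely deprotonated, so substrate binding and the first chemical step may become limiting. Tris can also accept phosphate from some phosphoenzymes, which would further shorten the intermediate's life. Both changes would remove the opportunity for activation while leaving competition possible. The charge on cAMP barely changes over this range, but that does not protect against changes in the enzyme.

I therefore expect the stimulation to disappear and quite possibly reverse, with the cAMP rate at or below the vehicle rate. This is a mechanistic inference, and I am more confident that activation is unsafe to promise than that inhibition will be large. She should run the comparison once in the actual Tris buffer before writing the model answers, and use acetate at pH 5.6 if the lesson must show activation.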